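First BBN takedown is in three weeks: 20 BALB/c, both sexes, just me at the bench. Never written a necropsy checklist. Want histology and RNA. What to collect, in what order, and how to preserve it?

Take the bladder, both kidneys and entire ureters first, then nodes, liver and lungs. In BALB/c females, BBN tumors may be mainly in the renal pelvis or ureter, so take any thin, hunched ones early. Working alone, allow 20 minutes per mouse and spread them over two or three mornings, balancing sexes and groups. Prelabel everything and rehearse on a surplus mouse.

Weigh and euthanize one at a time, drawing cardiac blood immediately if you want serum. Open the abdomen, photograph the urinary tract and note any dilated ureters before cutting. Aspirate the urine, cut the bladder at its neck, blot and weigh it. Bisect it from dome to neck for histology and RNA, sharing any tumor between halves. Split any renal pelvis or ureter mass likewise, but give tiny lesions to histology. Use untreated mice for normal RNA, since the opposite ureter was also exposed.

Get the RNA pieces into ten volumes of RNAlater within five minutes, hold them overnight at 4°C, then drain and store at minus 80°C. Snap freezing also works. Lay the other bladder half flat between cassette sponges so it doesn't curl, and avoid rubbing the lining, which comes off easily.

Next fix both kidneys and ureters, labeled left and right, even if they look normal or the mouse was found dead. Follow with iliac nodes, liver, spleen, formalin-inflated lungs and anything abnormal. Clean instruments between mice.

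Use at least ten volumes of 10% neutral buffered formalin for 24 hours, then transfer to 70% ethanol. Ask for bladders embedded cut edge down and sections through both renal pelves and ureters, since tumors are often unilateral. Score each site separately by sex.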